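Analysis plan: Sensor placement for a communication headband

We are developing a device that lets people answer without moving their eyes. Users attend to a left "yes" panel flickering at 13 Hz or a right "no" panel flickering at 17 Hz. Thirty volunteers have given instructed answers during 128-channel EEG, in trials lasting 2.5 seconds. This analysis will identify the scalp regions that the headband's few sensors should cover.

The sites that respond most to a panel are not necessarily those that change most when it is attended. Responses usually peak contralaterally, yet the change can be ipsilateral. Placing sensors by signal strength, even pooled over answers, could therefore omit the informative sites. Because neither side is guaranteed, we will search the full montage.

The final two seconds of each trial will be detrended and Fourier transformed. Complex coefficients F will yield evoked power, |mean(F)|², and inter-trial coherence, |mean(F/|F|)|. Each volunteer will contribute an attended-minus-unattended map per panel and measure.

These maps will enter cluster-based permutation tests, with adjacency crossing the midline. Connected paired t-values of one sign passing p < .05 will be summed. The null distribution will comprise the largest absolute sums from 5,000 random sign reversals of volunteers' whole maps. We will require cluster p < .0125 to cover four tests.

Surviving clusters will supply candidate regions. As their edges are approximate and selection inflates effects, each volunteer's modulation will be estimated at sites chosen from everyone else.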